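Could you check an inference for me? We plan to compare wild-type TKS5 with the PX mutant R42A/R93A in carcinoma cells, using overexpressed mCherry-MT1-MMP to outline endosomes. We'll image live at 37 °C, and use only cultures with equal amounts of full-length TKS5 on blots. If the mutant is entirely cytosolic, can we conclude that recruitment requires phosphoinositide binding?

Most referees would ask about degradation, but your blots cover that. My concern is that one altered protein is standing in for one lost activity. Molecules often use the same part for several purposes, so damage to it exaggerates whichever purpose you had in mind. Deleting the yeast adhesion gene FLO11 makes colonies smooth, for instance, but also shifts many genes, possibly through feedback, that stay steady in an equally smooth mutant.

Your mutant's second casualty is association with MT1-MMP, so you would mistake a modest lipid contribution for a requirement. On its own, R42A loses detectable phosphoinositide binding yet keeps that association and most recruitment. R93A keeps most lipid binding yet loses both association and recruitment.

Image these separately, and check each for lipid binding and MT1-MMP co-immunoprecipitation. Until then, write that recruitment needs an intact PX domain and that the lipid contribution is unresolved.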